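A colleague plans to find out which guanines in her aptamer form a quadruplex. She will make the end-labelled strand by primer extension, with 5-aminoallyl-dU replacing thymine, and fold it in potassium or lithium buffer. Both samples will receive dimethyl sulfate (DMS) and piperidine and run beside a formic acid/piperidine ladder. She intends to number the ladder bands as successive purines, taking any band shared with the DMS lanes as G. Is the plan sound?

The numbering needs to change. Enzymatically made aptamer DNA is cleaved at aminoallyl-dU in both reactions, so positions where thymine would leave gaps give bands that look like G. Each one counted as a purine shifts every later assignment, and agreement between lanes won't reveal the error.

She should make the ladder from the modified strand and use its known sequence to assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. Allowing for a band at each modified site without forcing the count, she should mark those bands separately and call protection only at guanines.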